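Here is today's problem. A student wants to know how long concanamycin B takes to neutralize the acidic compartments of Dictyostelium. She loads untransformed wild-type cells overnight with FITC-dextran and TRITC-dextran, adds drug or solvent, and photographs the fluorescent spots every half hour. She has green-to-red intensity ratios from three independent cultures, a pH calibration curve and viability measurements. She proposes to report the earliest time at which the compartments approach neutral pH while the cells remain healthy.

Some of you will want to order an atg1 knockout at this point. Think about when that helps. If we count GFP-Atg8 dots and call the drug-dependent increase autophagic flux, aggregates and other labeled membranes can inflate the answer. We then need an autophagy-null strain to show us when the exposure has become too long.

But what is glowing in her cells? They are untransformed, and the signal comes from dextran that they have swallowed. She has no Atg8 reporter to mislabel anything, and she is attributing nothing to autophagy. Acid quenches FITC while TRITC stays comparatively steady, so the ratio reports the very property she asked about.

Her plan is right. She should subtract background, convert the ratios to pH, and plot drug and solvent against time for each culture. Then she should report the first sample that meets her pH criterion, remembering that she has only half-hour resolution. The wild-type time course is enough to answer her question.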